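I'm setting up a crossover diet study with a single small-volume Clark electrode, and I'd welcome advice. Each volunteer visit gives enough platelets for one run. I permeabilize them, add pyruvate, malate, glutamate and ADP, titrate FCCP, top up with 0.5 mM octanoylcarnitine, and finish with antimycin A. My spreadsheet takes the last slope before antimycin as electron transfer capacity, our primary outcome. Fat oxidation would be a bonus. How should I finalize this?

Change the spreadsheet so that it reads the FCCP plateau before any octanoylcarnitine enters. That top-up can slow uncoupled platelet respiration on your substrates, whichever electrode records it, leaving your last slope below capacity.

1. Drop the top-up from routine runs. For capacity with combined pathways, include succinate, and retitrate FCCP if it goes in after uncoupling. Subtract the antimycin slope from the plateau slope.
2. Let the primary outcome govern your only run. A late dose cannot reveal fat oxidation capacity, so omitting it costs you nothing.
3. When spare platelets allow a second run, leave them coupled and give ADP plus 0.1 mM malate, followed by octanoylcarnitine and cytochrome c. The gain over the malate slope is your fat oxidation estimate.
4. If both outcomes become essential, begin as in step 3, then supply the other substrates and uncouple. First confirm in a few paired samples that this matches an otherwise identical run lacking octanoylcarnitine.

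Do not rescue the late slopes with a fixed correction. The evidence is sparse and provides no dependable percentage.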